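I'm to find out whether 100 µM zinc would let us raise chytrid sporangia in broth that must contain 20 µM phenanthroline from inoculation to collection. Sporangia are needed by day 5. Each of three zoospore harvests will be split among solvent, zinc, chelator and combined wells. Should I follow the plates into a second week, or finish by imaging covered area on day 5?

Variation between harvests is the obvious worry, but every harvest supplies all four treatments, so it can't pass for a zinc effect.

What makes me pause is that area registers a spore only if it both lives and develops. A signal needing a second event misses cases where only the first occurs. Small RNA sequencing can likewise miss a virus in mosquito cells, probably because the cells must also process its RNA. Here zinc could keep spores alive but arrested, and I'd see nothing until they had spent days in plain broth.

Would that change my answer? We need sporangia formed with the chelator present, so a living spore that waits is as useless to us as a dead one. I'll take the shorter course: image on day 5, subtract chelator-only coverage from combined coverage, and judge the yield against the solvent wells.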